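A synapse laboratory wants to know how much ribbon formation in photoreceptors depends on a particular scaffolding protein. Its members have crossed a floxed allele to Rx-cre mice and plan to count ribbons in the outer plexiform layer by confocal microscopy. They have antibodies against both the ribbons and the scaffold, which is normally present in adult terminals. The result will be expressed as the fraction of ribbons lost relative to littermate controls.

The usual dorsoventral section can underestimate this loss, because Rx-cre may delete fully only in nasal retina. Let r be the fraction of photoreceptors recombined and d their cell-autonomous ribbon loss. Relative ribbon density is (1 − r) + r(1 − d), so apparent loss is rd. Recovering d directly requires r near one. Therefore, cut oriented eyes nasotemporally and analyse nasal fields separately against matched controls. The regional pattern is only thinly documented, so check it with scaffold-stained wholemounts. Co-stain terminals that retain ribbons, since scaffold labelling identifies cells that escaped.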